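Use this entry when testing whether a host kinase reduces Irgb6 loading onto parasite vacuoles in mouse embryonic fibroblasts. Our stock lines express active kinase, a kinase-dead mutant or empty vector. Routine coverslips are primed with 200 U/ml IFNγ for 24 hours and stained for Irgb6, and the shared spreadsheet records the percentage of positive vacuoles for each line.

1. Prime controls with 0, 0.1, 0.3, 1, 3, 30 and 200 U/ml, because routine priming can hide inhibition.
2. Compare lines at 200 U/ml and where loading is climbing, especially the lowest dependable dose. Try around 0.3 U/ml, but follow your curve, since that figure has limited support.
3. Select vacuoles by phase contrast and quantify background-subtracted Irgb6 at constant, unsaturated exposure, because depleted vacuoles still score positive.
4. Accept a negative only if intensity is unchanged across the responsive doses. High-dose counts leave the question open.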